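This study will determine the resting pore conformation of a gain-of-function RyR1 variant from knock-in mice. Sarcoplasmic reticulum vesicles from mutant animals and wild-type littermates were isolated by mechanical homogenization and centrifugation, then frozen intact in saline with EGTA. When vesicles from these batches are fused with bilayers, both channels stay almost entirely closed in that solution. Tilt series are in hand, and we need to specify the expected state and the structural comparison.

We expect both channels to be predominantly closed. Resting recordings can mislead when a sensitized receptor is solubilized in CHAPS with lipid, because that preparation can favor opening without any agonist. These receptors have never left their native membrane, so that bias is absent and the resting recordings are an appropriate guide. We will therefore average and classify subtomograms as usual, processing both genotypes identically. We will confirm each pore's state from the inner helices and gate radius where resolution permits, then compare the closed maps to locate changes caused by the mutation.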